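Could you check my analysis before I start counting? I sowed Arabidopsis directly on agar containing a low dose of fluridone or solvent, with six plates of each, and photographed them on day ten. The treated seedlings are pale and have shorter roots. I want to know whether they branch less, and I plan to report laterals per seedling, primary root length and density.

Your plan is sound. Totals can mislead when seedlings are moved onto fluridone partway through growth, because the existing root gains laterals while subsequent growth makes fewer, and the two parts then need separate counts. Yours germinated on the compound, so no stretch of root grew before treatment.

Count emerged laterals along the whole root and measure its length. For density, divide the count by the distance from the root–shoot junction to the youngest emerged lateral, noting unbranched seedlings separately. Compare with solvent, treating plates as replicates.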